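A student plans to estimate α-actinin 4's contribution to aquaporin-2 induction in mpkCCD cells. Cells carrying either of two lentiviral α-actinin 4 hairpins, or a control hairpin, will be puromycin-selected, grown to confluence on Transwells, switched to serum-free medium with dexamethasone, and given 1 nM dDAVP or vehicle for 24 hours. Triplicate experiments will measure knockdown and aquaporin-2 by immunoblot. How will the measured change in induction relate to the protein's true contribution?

Hairpins reduce a protein without eliminating it, so knockdown cells retain some α-actinin 4 activity. Because this protein crosslinks actin, one might wonder whether its depletion spoils the monolayer. That would require a substantial failure of junctions or polarity, which is unlikely with residual protein and α-actinin 1 available, and all lines are grown to confluence before stimulation.

The change in dDAVP induction relative to the control hairpin should therefore reflect α-actinin 4's contribution, particularly if both hairpins agree. It will probably underestimate the effect of complete loss. Report it alongside the measured knockdown, without scaling it up, since induction need not vary linearly with the amount of protein remaining.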